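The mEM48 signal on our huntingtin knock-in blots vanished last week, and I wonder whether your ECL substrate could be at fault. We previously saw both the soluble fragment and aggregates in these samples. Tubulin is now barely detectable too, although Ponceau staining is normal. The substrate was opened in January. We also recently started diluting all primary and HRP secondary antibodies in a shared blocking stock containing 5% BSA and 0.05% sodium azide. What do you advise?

The sodium azide is the likeliest cause. It inhibits HRP, so it shouldn't be in the secondary antibody diluent. Losing tubulin as well as mEM48, despite normal Ponceau staining, points to a shared detection step, and the timing fits your new blocking stock.

Make a fresh secondary dilution from the original vial in azide-free TBST with 5% milk or BSA, and discard any made in the shared stock. Azide is fine in unconjugated primaries, provided you wash well afterward.

You can probably rescue your existing membranes without stripping. Wash three times for ten minutes in TBST, incubate for an hour at room temperature with fresh secondary at your usual dilution, then wash again and develop. If the signal is still weak, repeat the primary overnight at 4°C, followed by the fresh secondary.

These checks will separate the possible causes:

1. To confirm the azide effect, take two strips probed for tubulin and incubate one with secondary in the shared stock and the other with secondary in azide-free buffer. Recovery in only the azide-free strip identifies the stock as the problem.
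2. To test the substrate, mix 1 mL of working solution and add about 1 µL of undiluted HRP secondary in a darkroom. It should glow blue immediately. An opened kit usually lasts many months if stored as labeled, but check the expiry, and replace it if the two components may have been cross-contaminated. A glow excludes outright failure, although partial loss needs a comparison with fresh substrate.
3. If there is no glow, repeat with another HRP conjugate known to work. Light now means your secondary stock needs replacing, while none with either means the substrate does.

I'd do the glow test first, since it takes two minutes. Once tubulin is back, mEM48 should follow. If it doesn't, use a fresh mEM48 dilution on a previously positive lysate, and keep the stacking gel on during transfer so that you retain the aggregates.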